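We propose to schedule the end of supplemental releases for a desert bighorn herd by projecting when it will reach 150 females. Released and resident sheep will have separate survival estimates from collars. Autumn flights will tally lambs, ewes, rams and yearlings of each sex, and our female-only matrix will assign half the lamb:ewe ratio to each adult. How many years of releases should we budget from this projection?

Review: Readers will ask about poor survival after release, but the separate estimates already allow for it.

The schedule also depends on an average taken over one set of individuals and used for another. If the measured set quietly includes nonproducers, while the modeled set excludes them, production is understated at every step and the shortfall accumulates.

Flight crews probably enter an unknown, changing portion of male and female yearlings as ewes, even when they list others separately. Implausibly low yearling counts are the main evidence, so the size of the error here is uncertain. Even a couple of percentage points of lost annual growth could postpone the projected finish and commit you to unnecessary captures.

Please set the budget only after rerunning the model. Divide lambs by ewes plus all yearlings, including unclassified ones, to obtain each year's R. Generate female lambs as 0.5 × R × (A + 2Y), where A and Y are that same autumn's adult and yearling females. State in the proposal that yearling females are counted twice despite not breeding, to represent the equal number of yearling males assumed to be in the surveyed denominator.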